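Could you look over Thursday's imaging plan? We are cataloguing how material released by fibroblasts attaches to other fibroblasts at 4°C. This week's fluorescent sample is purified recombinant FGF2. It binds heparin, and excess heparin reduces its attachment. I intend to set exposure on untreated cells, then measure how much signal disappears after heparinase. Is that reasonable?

Yes, go ahead. Room for a several-fold increase matters with extracellular vesicles, whose attachment heparan sulfate can hinder even when heparin blocks them. That behavior varies between labs and needs checking for each vesicle and cell pairing. Your sample is FGF2, a soluble protein that binds heparan sulfate directly, so digestion should remove most of its sites.

Set exposure just below saturation on mock-treated cells and hold it constant. Confirm digestion by staining, subtract background, and compare fluorescence per nucleus across paired repeats. Read the loss as heparan sulfate-dependent binding.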